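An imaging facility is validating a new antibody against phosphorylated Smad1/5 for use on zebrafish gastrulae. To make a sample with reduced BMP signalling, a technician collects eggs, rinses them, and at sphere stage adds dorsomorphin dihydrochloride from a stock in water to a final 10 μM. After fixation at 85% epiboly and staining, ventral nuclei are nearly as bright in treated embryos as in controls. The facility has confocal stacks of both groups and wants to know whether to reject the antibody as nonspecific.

Begin with what produces the brightness. Write the control signal as B + S, where B is background and S is specific staining. If treatment removes a fraction f of the phosphorylated protein, the treated signal is B + S(1 − f). The difference between groups is therefore fS. A small difference can mean a poor antibody, with small S, or a weak treatment, with small f. Rejecting the antibody assumes that f was substantial.

Now f depends on the drug reaching the cells, and these embryos were dosed inside their chorions. At this dose and stage, the water-dissolved salt moderately dorsalizes naked embryos but is reported to do much less to intact ones. Restricted access is the likely, untested explanation. It follows that the chorions must come off before dosing if the comparison is to test the antibody. Peeling them after fixation is too late.

1. At about 3 hours post fertilization, put both groups in 0.5 mg/mL pronase until gentle swirling collapses the first chorions.
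2. Wash three times in E3. Keep the embryos submerged on a thin coat of 1% agarose, and move them with a wide, fire-polished pipette.
3. At sphere to dome, place about 30 in 5 mL of E3 containing 5 μL of 10 mM stock. Give controls 5 μL of water.
4. Incubate in darkness at 28°C to 85% epiboly, then fix overnight in 4% paraformaldehyde at 4°C. Stain and image both groups identically.
5. Raise a few siblings and look for elongation at early somite stages, which shows that the drug acted without relying on the antibody.

A specific antibody should now give dimmer ventral nuclei, although partial inhibition will leave some signal. The chorion effect rests on one unquantified observation, so to check that it explains the first result, include intact clutchmates with and without drug.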